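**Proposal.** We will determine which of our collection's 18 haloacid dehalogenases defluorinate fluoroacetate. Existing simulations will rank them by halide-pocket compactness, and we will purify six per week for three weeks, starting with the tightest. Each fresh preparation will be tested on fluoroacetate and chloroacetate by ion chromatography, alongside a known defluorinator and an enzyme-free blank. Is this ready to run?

**Review.** The ranking uses one structural detail to anticipate a property of the entire protein. Such shortcuts lose good candidates when the detail is uninformative and low rank means exclusion. Pocket compactness, like clade membership, fails to separate defluorinators, whose specificity depends partly on outlying residues such as the C-terminal tail. For a shortlist, a full-length sequence classifier would have better, though limited, support.

But six per week for three weeks covers all 18. A misranked defluorinator simply turns up in the third week, under the same assay and controls, and the final list is unchanged. Run the schedule as written and report each enzyme's measured activity.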